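Must a positive look like the picture in the manual? I have been reading about prion decontamination, where disease protein is identified by a band that survives digestion and gets smaller. On steel it can survive at full size, possibly because its cutting sites are shielded, and be overlooked. Any compulsory hallmark can exclude real cases that lack it.

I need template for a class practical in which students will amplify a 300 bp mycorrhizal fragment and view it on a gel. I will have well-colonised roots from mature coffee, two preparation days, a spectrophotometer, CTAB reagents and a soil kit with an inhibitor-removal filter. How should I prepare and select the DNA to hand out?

Selecting in advance invites me to impose a hallmark of my own, and so to throw out whatever works without displaying it. Good absorbance ratios would be my smaller band, and dirty-looking but amplifiable DNA my protein on steel. I could waste both days replacing serviceable tubes.

The particular facts, though thinly documented, are that coffee-root kit extracts amplify with A260/280 about 1.1 and A260/230 about 0.3, and that CTAB extracts can fail with slightly nicer figures. Picking the best spectrum could hand the class a dud.

I will put about 250 mg through the kit and dilute to a nominal 20 ng/µL, without correcting the probably inflated reading. Then I will rehearse the class PCR, using 2 µL in 25 µL, and aliquot whichever preps give a distinct band beside an empty no-template lane.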